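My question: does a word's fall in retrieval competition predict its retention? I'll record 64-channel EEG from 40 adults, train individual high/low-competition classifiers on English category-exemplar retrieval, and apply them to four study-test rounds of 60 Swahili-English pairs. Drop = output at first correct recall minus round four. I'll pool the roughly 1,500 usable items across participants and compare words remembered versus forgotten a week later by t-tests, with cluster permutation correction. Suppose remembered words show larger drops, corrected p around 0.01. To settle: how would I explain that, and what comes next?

Let's follow one word into the final number. Its EEG becomes a classifier output, and we subtract round four from the round when it was first recalled. A word learned in round one has three further rounds in which to change. A word learned in round three has one, and a word learned in round four either scores exactly zero or gets excluded. Early-learned words are also easier and get more successful retrieval practice, both strong predictors of retention. So any signal that declines with repetition or time gives remembered words larger drops, even if competition plays no part. That is built into the measure and could produce the whole result.

Then we pool the words and lose track of whose they were. People with larger average drops may also remember more, particularly since fast learners contribute more early-learned words. Our 1,500 items come from only 40 people and 40 different classifiers, so modest participant differences could give p around 0.01 with no relationship within anyone. Cluster correction handles the search across time points or channels, but shuffling pooled items leaves this problem intact.

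We also carry the classifier from English category retrieval to Swahili learning, where it could respond to effort or retrieval speed. That mainly limits whether we can call a surviving effect competition.

We would therefore explain the result as a pooled association, most likely reflecting learning speed and participant differences at least in part. It doesn't yet show that a word's own fall in competition predicts retention. Next, we fit a mixed-effects logistic model with participant and word effects, separating each person's mean drop from their within-person deviations. We compare words first recalled in the same round, exclude the automatic zeros, and adjust for successful recalls and response time. Permutations should stay within participant and first-recall round. If the within-person effect survives, we have evidence of word-level prediction, and can then manipulate competition directly.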